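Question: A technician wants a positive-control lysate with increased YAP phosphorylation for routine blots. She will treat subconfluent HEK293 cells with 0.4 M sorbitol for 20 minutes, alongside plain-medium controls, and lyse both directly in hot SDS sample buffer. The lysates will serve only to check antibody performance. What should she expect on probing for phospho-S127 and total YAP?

Model answer: Loss of phosphate during extraction is little concern, because hot SDS rapidly inactivates phosphatases.

She is adopting a conventional stress dose. This causes trouble when the result is taken to describe a weaker stimulus that works through other signaling. Thus 0.1 M sorbitol, comparable to the osmotic rise in regenerating mouse colon, can reduce YAP phosphorylation by way of OXSR1, opposite to the customary doses. Evidence for that is mixed, and those studying mild stress should verify it in their cells.

Here no mild condition is being represented. She simply wants phosphorylated YAP, and 0.4 M lies well inside the range, from 0.2 M upward, in which LATS activation supplies it. She should prepare the lysates as planned and expect a stronger phospho-S127 signal, relative to total YAP, in the treated sample.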